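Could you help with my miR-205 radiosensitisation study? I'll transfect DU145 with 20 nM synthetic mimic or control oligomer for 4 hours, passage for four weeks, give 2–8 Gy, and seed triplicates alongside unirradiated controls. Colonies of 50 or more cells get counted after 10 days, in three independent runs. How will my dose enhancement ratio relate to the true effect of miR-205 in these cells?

The difficulty is the four weeks between transfection and irradiation. A synthetic mimic is not replicated, so it is degraded and diluted as cells divide, and its activity usually fades within about a week. DU145 cells double roughly every 30–35 hours, giving around 20 doublings and a roughly millionfold dilution before you irradiate. Target proteins should have recovered by then. A lasting change in cell state is conceivable, but you cannot rely on one from a single pulse, and it would not measure the effect of having miR-205 present during irradiation.

Instead, irradiate 24–72 hours after transfection, confirming repression of a target such as ZEB1 in parallel wells, and normalise each arm to its own unirradiated plating efficiency. If you need the four weeks, use stable expression.

As planned, you will be comparing two essentially mimic-free populations. Expect overlapping survival curves and a dose enhancement ratio near 1, underestimating or entirely missing any true radiosensitisation.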